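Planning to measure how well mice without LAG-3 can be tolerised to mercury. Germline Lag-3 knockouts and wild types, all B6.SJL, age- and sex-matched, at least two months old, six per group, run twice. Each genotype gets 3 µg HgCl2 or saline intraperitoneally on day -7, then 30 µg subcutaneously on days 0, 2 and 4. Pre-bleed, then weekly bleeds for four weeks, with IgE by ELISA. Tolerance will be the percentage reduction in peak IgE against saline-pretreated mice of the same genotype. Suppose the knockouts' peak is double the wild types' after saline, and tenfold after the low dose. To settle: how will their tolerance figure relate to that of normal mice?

Mercury drives a strong IgE response in susceptible H-2s mice such as B6.SJL, and a small dose a week earlier blunts it. Scoring each genotype against its own saline group allows for differences in overall responsiveness, so the figure depends only on the fraction of the response that survives pretreatment.

Call the wild-type peaks S after saline and L after the low dose. Wild-type tolerance is 100 × (1 − L/S). The knockout peaks are 2S and 10L, so their tolerance is 100 × (1 − 5L/S).

These mice have lacked LAG-3 all their lives, so could altered immune development be responsible? It could contribute, and that would matter for a claim that LAG-3 must signal during tolerance induction. The question here is how well mice without LAG-3 can be tolerised, and the measured peaks give the same answer whenever the defect arose.

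The knockouts will therefore have a lower tolerance figure, retaining five times as large a fraction of their response as normal mice. The exact percentage depends on the wild-type value. If wild types show 95% tolerance, knockouts will show 75%, and if wild types show 90%, knockouts will show 50%. At 80% in wild types, knockouts will show none, and below that their figure turns negative. Their stronger response to mercury accounts for only twofold of the tenfold gap, and the remaining fivefold is impaired tolerance.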